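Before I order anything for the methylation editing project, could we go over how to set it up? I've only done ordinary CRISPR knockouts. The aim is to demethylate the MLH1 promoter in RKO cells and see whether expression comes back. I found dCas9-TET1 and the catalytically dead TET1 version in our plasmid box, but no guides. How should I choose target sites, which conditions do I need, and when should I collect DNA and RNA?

I'd target the proximal promoter with a pool of three or four guides. RKO is a good choice because MLH1 is methylated and silent. Use CRISPOR to pick guides spaced 50 to 100 bases apart, covering roughly 300 bases upstream of the transcription start, including the Deng C region, where methylation tracks silencing. Check whether your TET1 system needs MS2 guide scaffolds or a SunTag partner, and avoid knockout vectors carrying active Cas9.

Compare active TET1 plus guides, dead TET1 plus guides, active TET1 plus a nontargeting guide, and untreated cells, in three independent transfections. The dead version controls for effects of binding alone. As a positive control, give 1 µM decitabine for 72 hours, replacing it daily.

Sort or select transfected cells at about 48 hours, since untransfected cells dilute the signal. Collect DNA and RNA from the same wells on days 4 and 7, then around day 14 for persistence. Use bisulfite amplicon sequencing or pyrosequencing alongside RT-qPCR, and blot for MLH1 with SW480 or HeLa as an expressing reference. Expression may lag demethylation and recover only partly.

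Test your assays on decitabine-treated cells while you clone. If editing barely changes methylation, check delivery, then try new guides or longer, lentiviral expression. If methylation falls without expression, tile more of the island.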